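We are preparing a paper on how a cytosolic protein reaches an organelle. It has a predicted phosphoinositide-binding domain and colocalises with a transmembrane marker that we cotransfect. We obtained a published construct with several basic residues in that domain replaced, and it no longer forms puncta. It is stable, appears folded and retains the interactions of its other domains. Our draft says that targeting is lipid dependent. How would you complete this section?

I would first find out whether those substitutions also disrupt a protein association made by the same domain. None of your controls excludes that, and it can reverse the conclusion. The standard TKS5 mutant, R42A/R93A, illustrates why. Detectable lipid binding depends on R42, whose replacement barely reduces endosomal targeting. Replacing R93 leaves most lipid binding but removes both MT1-MMP association and targeting.

Begin by splitting your construct into single substitutions. Treat its published label as a hypothesis, since each domain needs its own residue assignments.

Next comes the decisive work. Put every variant through a lipid-binding assay and a co-immunoprecipitation with plausible partners on the organelle, as both full-length protein and isolated domain. Count your cotransfected marker among the candidates. Select variants that keep one activity while losing the other, which also gives you some assurance about folding.

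Take those variants to the microscope and quantify fluorescence within organelle masks. Counting cells with puncta can hide partial defects. Compare similar expression levels, and hold the partner constant, because raising it can pull more protein onto the membrane.

Then deplete the lipid acutely while watching the wild-type protein. If it is endosomal PI3P, 6 µM SAR405 works within 15 minutes by inhibiting VPS34. Any pool that depends on a different lipid should persist, giving you a specificity control.

Finally, delete the partner's cytosolic tail and compare it with the intact partner in cells lacking the endogenous version. Otherwise, the native protein can sustain recruitment and conceal the requirement.

Claim both inputs if the mutants and these perturbations agree. If you have only the combined mutant, or the activities will not separate, state that targeting needs the intact domain and that the mutants do not resolve the lipid contribution. Remember that strips may miss weak bilayer binding, co-immunoprecipitation can be indirect, and lipids may count for more at native partner levels.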